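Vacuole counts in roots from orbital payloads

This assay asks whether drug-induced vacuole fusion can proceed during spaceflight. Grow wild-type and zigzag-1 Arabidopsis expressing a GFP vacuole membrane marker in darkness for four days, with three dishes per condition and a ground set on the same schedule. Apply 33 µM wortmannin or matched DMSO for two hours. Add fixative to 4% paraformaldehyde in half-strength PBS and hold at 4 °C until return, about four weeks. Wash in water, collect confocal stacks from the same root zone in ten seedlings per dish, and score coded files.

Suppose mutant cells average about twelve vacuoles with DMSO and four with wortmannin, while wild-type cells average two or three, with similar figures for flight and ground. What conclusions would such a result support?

The inference rests on the difference between wortmannin and DMSO within each location, so the question is whether anything besides the drug could produce it. Four weeks in fixative could dim GFP or distort membranes, and lost boundaries would make several vacuoles look like one. This error need not cancel, because small vacuoles are easier to miss than large ones. However, it would have to erase two thirds of the compartments in treated mutants while sparing identically stored controls. Cold paraformaldehyde generally leaves usable GFP signal, and resolving twelve vacuoles in the DMSO mutants against two or three in wild type shows that the relevant structure survived.

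Only the flight samples experience re-entry and landing, so fusion on return also deserves consideration. By then, though, the cells have long been fixed, and the flight DMSO samples make the same journey and remain fragmented.

The result would therefore support the conclusions that zigzag-1 retains its fragmented vacuoles in orbit and that wortmannin-induced fusion proceeds there, reducing counts about threefold, to near wild-type levels, much as on the ground. A single two-hour endpoint would not establish identical fusion rates or exclude a subtle effect of flight.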